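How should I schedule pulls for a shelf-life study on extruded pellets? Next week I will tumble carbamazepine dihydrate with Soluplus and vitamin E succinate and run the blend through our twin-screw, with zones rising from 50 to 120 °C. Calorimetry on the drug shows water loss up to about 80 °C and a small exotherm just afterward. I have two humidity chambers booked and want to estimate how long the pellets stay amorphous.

Change the extrusion first, or your pellets may contain crystals on day one. That exotherm suggests the drug becomes briefly disordered after dehydration, then recrystallizes while your polymer is still too stiff to absorb it.

Melt only Soluplus and plasticizer upstream, at about 140 °C. Cool the melt to about 60 °C, then meter in the dihydrate from a second feeder immediately before a 90° kneading block. Keep the remaining barrel and die equally cool. Confirm by polarized light microscopy that you start without crystals. Storage stability is unestablished, so include early pulls.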